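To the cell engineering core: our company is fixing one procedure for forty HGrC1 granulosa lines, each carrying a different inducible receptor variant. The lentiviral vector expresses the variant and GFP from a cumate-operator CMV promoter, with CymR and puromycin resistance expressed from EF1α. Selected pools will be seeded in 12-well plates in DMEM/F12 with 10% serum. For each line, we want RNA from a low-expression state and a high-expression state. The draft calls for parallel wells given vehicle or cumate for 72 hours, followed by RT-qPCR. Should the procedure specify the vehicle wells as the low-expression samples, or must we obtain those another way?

RT-qPCR will record average transcript abundance in each well, and the aim is to obtain two different expression levels of the same receptor in otherwise comparable cells. Vehicle wells supply the lower level provided that CymR is present and bound to the operator. Repression can be incomplete just after transduction, before CymR accumulates, but these pools will already have passed through selection. Puromycin resistance also selects for activity of the promoter driving the repressor.

The next link is whether vehicle really means no inducer. Cumate is not an ingredient of DMEM/F12 or an expected contaminant of serum, so the medium should leave the switch repressed. Some leak is likely, and a strongly active variant might signal at that level. This would matter if the samples had to be receptor-free, but the requirement is only low expression, which basal transcription satisfies.

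A pool also averages cells with different integration sites and copy numbers, so a few leaky cells may contribute much of the basal RNA, and baselines will differ among the forty lines. However, each vehicle well is compared with an induced well from the same pool, containing the same mixture of integrations. Any endogenous receptor transcript would reduce the apparent fold induction without reversing the order of the states.

Finally, the wells could differ in more than receptor expression. Parallel seeding and a shared 72-hour harvest match culture age, serum and solvent. Cumate is generally well tolerated at working concentrations, and the accompanying rise in GFP does not stop the vehicle well from being the low state. Obtaining that state by washout or an intermediate dose would add decay kinetics or line-specific dose responses without serving the stated purpose.

Specify the vehicle wells as the low-expression samples and the parallel cumate wells as the high-expression samples, harvested at 72 hours as drafted. Confidence in this choice is high.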